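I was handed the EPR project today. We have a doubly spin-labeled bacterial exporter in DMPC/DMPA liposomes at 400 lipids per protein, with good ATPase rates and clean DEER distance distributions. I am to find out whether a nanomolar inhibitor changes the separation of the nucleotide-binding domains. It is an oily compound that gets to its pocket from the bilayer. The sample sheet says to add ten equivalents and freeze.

What would an unchanged distance tell me? Very little, unless I know that the protein is inhibited, and at ten equivalents in these lipids I should assume it mostly is not. Good turnover says nothing about drug access. DMPC/DMPA can push the necessary dose up around thirtyfold relative to POPE/POPG, maybe by keeping the compound out of the chain region. That figure rests on slim evidence, so I need my own curves.

I will make a parallel batch in native-like POPE/POPG (4:1), also at 400 lipids per protein. Both get an ATPase titration from 1 to at least 300 equivalents, an hour at room temperature beforehand, and their own solvent controls.

Could I just use 300 equivalents in the old batch? Drug divided by drug plus lipid would be 300/700, so up to 43% of the membrane. I could end up measuring distances in a disrupted bilayer. I would rather switch lipids, provided basal activity holds and a low dose works. Then I will freeze at that verified ratio and repeat the drug-free DEER measurement, because the new lipids might change the distribution themselves.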